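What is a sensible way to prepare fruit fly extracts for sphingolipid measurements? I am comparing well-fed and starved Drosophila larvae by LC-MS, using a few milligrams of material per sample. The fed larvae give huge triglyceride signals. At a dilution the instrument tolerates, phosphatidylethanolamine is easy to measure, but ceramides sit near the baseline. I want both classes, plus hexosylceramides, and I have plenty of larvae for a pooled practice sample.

Data like yours arise because a total lipid extraction collects storage fat along with membrane lipids. The fat dictates the dilution, and scarce lipids fade with it. Partitioning between hexane and methanol removes the fat, but ceramides are only weakly polar and readily leave with it as the methanol gets wetter.

That makes water the main thing to control. Taking anhydrous methanol as the reference, expect ceramide signal to drop by about a quarter at 2% water and by more than half in the customary 95% methanol. There is no evident chain-length trend, so do not rely on the shorter ceramides of flies being protected. With no water, noticeable fat carries over. With 2%, most triglycerides and cholesteryl esters go, while phosphatidylethanolamine and hexosylceramides stay.

Start by adding a standard for each class, including a deuterated ceramide, before you extract. Dry the extract from about 3 mg of larvae, then add 2 mL of hexane and 1 mL of methanol containing exactly 2% water by volume. Give it three vortexes of 30 seconds and a five-minute spin. Lift off and save the hexane. Evaporate the methanol under nitrogen at 30°C, and take up the residue with less dilution than before. This can improve detection despite the loss, whereas standards only correct the quantities.

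The loss estimates derive from mammalian tissue, so test your fed pool first. Prepare triplicates with 0%, 2% and 5% water and measure both layers. Calculate each class's methanol share as f = M/(M + H), with the methanol amount M and hexane amount H corrected for dilution and response. Make sure the standards behave like the fly lipids, and settle on the least water that removes enough triglyceride.

If you need more ceramide, shake the saved hexane with fresh methanol phase and combine the methanol layers. Theoretical recovery after n equal extractions is 1 − (1 − f)^n, although more fat may come along, so check that again. Avoid additional hexane washes, which should remove still more ceramide.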